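Four methyl groups crowd the nitrogen of tetramethylpiperidine, and still it reacts. I've been reading how this base, used when coupling a thiourea to a secondary amine, takes a share of the reactive intermediate and lowers the guanidine yield. A tertiary base does better. So something regarded as background can be consuming what the desired reaction needs.

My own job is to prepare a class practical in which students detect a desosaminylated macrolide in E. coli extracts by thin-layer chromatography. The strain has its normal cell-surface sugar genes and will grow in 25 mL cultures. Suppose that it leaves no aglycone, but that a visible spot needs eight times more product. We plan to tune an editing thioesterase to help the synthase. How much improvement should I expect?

My background reagent is the host itself. Its surface sugar enzymes, like that base, tap an intermediate I want, in this case TDP-4-keto-6-deoxy-D-glucose, and the desosamine pathway gets the remainder.

The chemist at least finds adducts. I may find nothing amiss, because desosamine genes can drive total polyketide output steeply down without aglycone piling up. That is a known behaviour with no established explanation, and I couldn't have deduced it from competition. Thioesterase tuning offers less than a doubling of aglycone, so by itself it would probably leave the students with blank plates.

Full glycosylation is no reason to pass over sugar supply, where the gain can exceed tenfold. I'll first compare moles of glycoside plus aglycone with moles of aglycone from the same strain lacking the sugar genes. If mine makes only a small fraction as much, I'll remove rmlC, wecDE and vioAB, as far as it has them, and keep rmlA and rmlB. Then I'll measure glycoside titre against the parent in three independent cultures to see whether we reach eightfold.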